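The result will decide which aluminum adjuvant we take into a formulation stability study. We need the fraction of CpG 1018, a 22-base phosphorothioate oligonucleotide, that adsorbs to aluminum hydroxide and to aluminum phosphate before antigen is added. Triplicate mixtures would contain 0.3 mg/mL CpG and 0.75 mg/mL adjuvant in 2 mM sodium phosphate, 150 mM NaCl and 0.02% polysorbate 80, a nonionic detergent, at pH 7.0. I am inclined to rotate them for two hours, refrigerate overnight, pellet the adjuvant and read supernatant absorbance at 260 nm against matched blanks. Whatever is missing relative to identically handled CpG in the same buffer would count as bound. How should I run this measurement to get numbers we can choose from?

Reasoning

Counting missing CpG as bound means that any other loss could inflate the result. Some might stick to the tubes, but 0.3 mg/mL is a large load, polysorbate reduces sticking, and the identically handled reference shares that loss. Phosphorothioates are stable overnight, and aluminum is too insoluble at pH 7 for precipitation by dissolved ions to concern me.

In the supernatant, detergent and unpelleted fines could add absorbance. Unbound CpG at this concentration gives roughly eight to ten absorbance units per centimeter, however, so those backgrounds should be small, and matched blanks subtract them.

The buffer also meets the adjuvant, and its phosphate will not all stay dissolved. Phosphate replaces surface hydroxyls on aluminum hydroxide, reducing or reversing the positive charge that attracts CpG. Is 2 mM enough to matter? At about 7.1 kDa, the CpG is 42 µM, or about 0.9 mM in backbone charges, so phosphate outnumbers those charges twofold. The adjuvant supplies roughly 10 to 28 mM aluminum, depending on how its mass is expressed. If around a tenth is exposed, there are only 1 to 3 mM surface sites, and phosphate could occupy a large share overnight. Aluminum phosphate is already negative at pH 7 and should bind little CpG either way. Would that make the measurement wrong, though? A count of sites cannot say which competitor wins, and a chain with 21 charged linkages holds on through many contacts. Any CpG that phosphate did displace would stay in the supernatant and be correctly counted as free. The assay would still report binding in the buffer you chose.

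A false result needs something that carries unbound CpG into the pellet. A detergent able to take on positive charge, such as LDAO, might do so by pairing with the backbone, although that varies between laboratories and needs checking wherever it is used. Your polysorbate 80 is nonionic, and no antigen stock is present to bring in another detergent.

Run the triplicates as proposed, dilute the supernatants into the linear range, and calculate the bound fraction as one minus the ratio of sample to reference after blank subtraction. I am confident that those numbers will let you choose between the adjuvants in this buffer.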